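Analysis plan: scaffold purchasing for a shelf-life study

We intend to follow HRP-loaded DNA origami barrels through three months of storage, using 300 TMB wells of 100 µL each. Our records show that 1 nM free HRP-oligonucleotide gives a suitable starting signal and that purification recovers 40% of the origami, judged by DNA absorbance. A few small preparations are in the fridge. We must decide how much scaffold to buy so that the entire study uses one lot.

First measure how active the existing barrels are relative to free conjugate in the study's own TMB buffer. Titrate independent preparations from 0.1 to 40 nM against 1 nM conjugate mixed with non-capturing origami. Divide each blank-corrected initial slope by its concentration, then divide the barrel value by the free value to obtain r. Check for enzyme carryover with mock-loaded, purified barrels lacking capture strands, and confirm the colour at the scheduled reading time.

The wells require (1/r) × 100 × 300/1000 = 30/r pmol. The scaffold order is therefore (30/r + pmol for pilots and repeats)/0.40.

Assuming equal activity would suggest 75 pmol before extras, whereas an r of 0.1 would demand 750 pmol. DNA absorbance reveals neither occupancy nor turnover. Open tubes at pH 5 can fall about fivefold short with oPD and further with TMB, despite four capture strands. Well-loaded closed cages can instead reach nine or ten times free turnover with ABTS at pH 7.5. Because laboratories disagree and the cause is untested, our measured r will determine the purchase.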